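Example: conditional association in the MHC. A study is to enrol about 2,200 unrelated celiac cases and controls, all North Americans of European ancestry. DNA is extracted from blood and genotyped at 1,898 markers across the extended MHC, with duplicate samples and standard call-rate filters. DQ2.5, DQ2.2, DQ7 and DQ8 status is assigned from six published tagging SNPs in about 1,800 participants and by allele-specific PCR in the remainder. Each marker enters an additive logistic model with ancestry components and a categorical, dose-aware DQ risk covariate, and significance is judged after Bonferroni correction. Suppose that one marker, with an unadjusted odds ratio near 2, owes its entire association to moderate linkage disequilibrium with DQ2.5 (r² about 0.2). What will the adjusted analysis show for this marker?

I need the covariate to capture DQ2.5 well, because any risk it misses can leak into a correlated marker. My main concern is that most participants are typed through tagging SNPs, so misclassification could leave some association behind.

How much would it take? With about 2,200 people and a common marker, an odds ratio near 2 gives a z score of very roughly 8 to 10. Bonferroni correction for 1,898 markers requires p below about 2.6 × 10⁻⁵, or z near 4.2. Something like half the original signal would have to survive. In people of European ancestry, the established tags identify these haplotypes very accurately, especially DQ2.5, with errors of a few percent at most. I would expect that to leave a residual z of around 1 or less.

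I also wonder about risk from homozygosity or from DQ2.2 and DQ7 in trans, but a categorical, dose-aware covariate built from these types can represent both.

So I expect the adjusted odds ratio to fall close to 1 and the marker to be nonsignificant after correction, correctly indicating no association independent of DQ.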